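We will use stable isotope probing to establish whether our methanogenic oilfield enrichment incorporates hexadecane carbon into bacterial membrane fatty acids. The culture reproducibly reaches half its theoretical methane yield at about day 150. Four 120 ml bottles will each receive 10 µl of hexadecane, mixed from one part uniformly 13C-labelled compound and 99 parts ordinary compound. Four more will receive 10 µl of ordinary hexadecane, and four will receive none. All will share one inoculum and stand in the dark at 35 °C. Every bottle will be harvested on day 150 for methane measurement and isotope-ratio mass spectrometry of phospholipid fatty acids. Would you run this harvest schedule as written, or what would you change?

Start with whether there is enough label, because one part in a hundred sounds small. Ordinary carbon is already about 1.1% carbon-13, and your mixture raises that to about 2.1%, an enrichment of roughly 900 per mil. Isotope-ratio mass spectrometry resolves a few per mil in individual fatty acids. Even if only a twentieth of a fatty acid's carbon came from hexadecane, the shift would be around 45 per mil, so dilution by old biomass and medium bicarbonate leaves a comfortable margin.

Next, consider whether enough will have happened by day 150. Ten microlitres is about 34 micromoles of hexadecane, which could yield about 420 micromoles of methane. Half of that is roughly 5 ml, which is easy to measure and safe to contain. These organisms grow poorly, but assimilating just a few percent of the consumed carbon gives on the order of a tenth of a milligram of cells or more, which should suffice when a whole bottle is extracted. The timing is also reproducible, so you will be harvesting an active culture with substrate left.

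A single late harvest does allow label to pass from the first degraders to their neighbours through acetate, carbon dioxide or dead cells. That would matter if you were asking who attacks hexadecane first. You are asking whether its carbon reaches bacterial fatty acids, and carbon arriving indirectly still counts. Earlier harvests would spend replicates on weaker signals.

Finally, think about what could imitate incorporation. Leftover hexadecane is separated from phospholipids during routine lipid fractionation, and methanogens make ether lipids that do not yield these fatty acids. The ordinary hexadecane bottles supply the natural isotope baseline, while the unfed bottles show how much methane comes from the inoculum.

Run the schedule as written, harvesting all twelve bottles on day 150. I am confident that comparing labelled with ordinary hexadecane bottles will answer your question.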